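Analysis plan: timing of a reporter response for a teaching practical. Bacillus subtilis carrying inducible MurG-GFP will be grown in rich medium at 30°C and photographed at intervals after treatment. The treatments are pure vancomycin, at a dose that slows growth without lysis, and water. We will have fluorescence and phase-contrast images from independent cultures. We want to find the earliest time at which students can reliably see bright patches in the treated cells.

Use the fraction of intact cells with large foci as the endpoint, and compare it with the water control at each time.

That count would be inadequate if we were identifying an unknown mechanism or comparing vancomycin with a depolarizing drug. Valinomycin also produces large MurG foci, apparently by clustering fluid membrane domains, and one must then examine the remaining small foci and cytosolic signal. Here the only drug is vancomycin, whose binding to lipid II is established. There is no competing treatment to distinguish, so the simple count answers the question.

We will treat cultures at an OD600 near 0.3, since the starting pattern varies with growth phase. We will fix the exposure and the definition of a large focus beforehand, score coded images, and exclude cells that have lost phase density. Each culture will count as one replicate. We will plot the fraction against time and choose the earliest point at which treated cells clearly differ from controls in every replicate.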